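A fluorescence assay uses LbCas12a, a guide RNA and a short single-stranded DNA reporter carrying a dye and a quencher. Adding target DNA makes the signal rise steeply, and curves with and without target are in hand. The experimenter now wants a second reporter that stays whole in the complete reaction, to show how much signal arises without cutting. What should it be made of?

Order it with locked nucleic acid (LNA) at every nucleotide, and verify that it survives. The reason follows from how the signal arises.

Intact, quenched reporter gives a baseline F0, and fully cut reporter gives Fmax. If a fraction c has been cut, the two populations add:

F = (1 − c)F0 + cFmax

Rearranging gives c = (F − F0)/(Fmax − F0).

A control therefore measures background only when c is zero. The familiar choices, 2′-O-methyl and phosphorothioate, fail this condition because activated LbCas12a cuts them even when every position is modified. Their signal rises less than that of DNA, but calling it background overstates the baseline by c(Fmax − F0). Partial LNA substitution slows or redirects cutting, so c still grows with time. Of these chemistries, only full LNA protects completely, perhaps because its rigid sugars fit the active site poorly.

The evidence is limited and results differ between laboratories, so measure c yourself:

1. Activate 50 nM LbCas12a with 50 nM guide and 20 nM target at 37 °C.
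2. Follow 200 nM candidate and plain DNA reporters in separate wells, with and without target, for longer than your assay.
3. Take F from the wells with target, F0 from the same reporter without target, and Fmax from equimolar, fully digested DNA reporter with matching labels.
4. Calculate c. It should stay within noise of zero for the candidate while rising strongly for DNA.
5. Run a time course with 500 nM reporter, stopping aliquots at 65 °C for 10 minutes.
6. Separate them on a 20 percent polyacrylamide, 8 M urea gel, and require a persistent full-length band with no shorter products.

Repeat these checks for another Cas enzyme, a longer or structured strand, or a crude extract.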